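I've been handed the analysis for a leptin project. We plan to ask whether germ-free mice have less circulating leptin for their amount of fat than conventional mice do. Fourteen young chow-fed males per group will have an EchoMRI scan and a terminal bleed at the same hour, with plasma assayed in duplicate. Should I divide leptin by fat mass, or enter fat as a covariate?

Either way, I'd be treating everything that responds like a substance as that substance. Such estimates come out high when the sample holds other responsive material that the reference lacks. I remember this from X-ray measurements of peptide aggregates, where counting all the metal as bound exaggerates binding, probably because salt collects in them too.

In our mice, adipose tissue corresponds to the bound metal, and the contents of the swollen germ-free caecum to the salt. Overstated fat would make germ-free leptin look low for the animal's adiposity. We might announce altered hormone regulation when the mice simply have less fat.

Neither model is safe with that input. EchoMRI assigns a variable portion of the caecum to fat, so absolute fat mass can't be trusted across colonisation states. Caecum-corrected body weight doesn't repair it, and a second scan after removal has its own artefact, with conventional readings going up.

I'll request dissections after the bleed. One of us will remove the caecum, and another, unaware of group or caecal size, will weigh the interscapular brown, inguinal and visceral depots within fixed boundaries. I'll then model leptin on group and dissected depot mass, describing that mass as an index of adiposity.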